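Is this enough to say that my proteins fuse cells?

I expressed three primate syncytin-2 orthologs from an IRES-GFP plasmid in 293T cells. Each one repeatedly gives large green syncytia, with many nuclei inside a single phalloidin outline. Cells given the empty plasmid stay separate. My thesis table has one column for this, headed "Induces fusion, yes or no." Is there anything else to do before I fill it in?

Enter "yes" for all three, and show the stained cells beside your empty-plasmid control. An IRES-GFP vector becomes a concern when a candidate appears inactive, because the cassette can conceal a weak fusogen, or when you want to rank candidates by strength. Those situations call for expressing each untagged protein from a transcript of its own. Every one of your orthologs clearly fused cells, and your table asks only whether they can. No activity has been missed, so you have no reason to reclone.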